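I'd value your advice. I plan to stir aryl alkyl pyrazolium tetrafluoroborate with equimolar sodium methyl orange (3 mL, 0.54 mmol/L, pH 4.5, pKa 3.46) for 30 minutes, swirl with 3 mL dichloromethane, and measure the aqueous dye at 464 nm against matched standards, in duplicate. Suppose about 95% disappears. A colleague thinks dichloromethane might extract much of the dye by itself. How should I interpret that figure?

Removing 95% with equal phase volumes corresponds to a distribution ratio of about 19. The question is whether dichloromethane could supply much of that unaided.

Ordinary solvent extraction works on neutral, reasonably lipophilic molecules, and the colleague's concern would be justified for such a dye. Methyl orange lacks those properties. At pH 4.5, about 92% is a sulfonate anion, which can enter dichloromethane only with a counterion, and strongly hydrated sodium is a poor partner. The remaining 8% is protonated, but on nitrogen, giving a very polar zwitterion. That form would need a partition coefficient of roughly 12 to remove even half the dye, and over 200 to remove 95%. Neither is plausible. A lipophilic pyrazolium cation, by contrast, provides the partner needed for an extractable ion pair, leaving sodium and tetrafluoroborate in the water.

The absorbance might also fall through a change in protonation without any dye leaving. However, both forms absorb substantially at 464 nm and the standards are matched, so a pH drift could not produce a twentyfold drop. The residual 27 µmol/L is readily measurable, although the starting solution needs dilution.

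Some ion pair could also precipitate during stirring and collect at the interface. That would still be removal caused by the salt, but would inflate a calculated distribution ratio. At about half a milligram of dye in 3 mL of solvent, the pair will probably dissolve, and clear layers with a coloured organic phase would support this.

The figure should therefore be read as about 95% removal brought about by the pyrazolium salt, most likely through ion-pair extraction into dichloromethane. The solvent alone should remove little, roughly a few percent at most. One salt-free extraction at the same pH would document that for the colleague, but is unlikely to change the interpretation.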